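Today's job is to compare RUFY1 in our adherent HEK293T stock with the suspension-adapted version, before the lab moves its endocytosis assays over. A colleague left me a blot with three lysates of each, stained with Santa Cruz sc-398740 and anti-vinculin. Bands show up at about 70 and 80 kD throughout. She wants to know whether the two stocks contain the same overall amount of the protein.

Ordinarily I would sum both bands as isoforms, but that trusts size as proof of identity. In HeLa, this antibody's 70 kD band is unaffected by RUFY1 knockdown. A constant unrelated signal like that would make our two stocks look more alike than they are.

I cannot simply call the upper band the total, either. HEK293T makes the two isoforms in similar amounts, so I would miss about half. The cross-reaction evidence also comes only from HeLa, and our lower band might be a mixture.

I will therefore run HEK293T control lysate beside a knockdown covering every isoform and see which bands fade. Meanwhile, I will quantify just the 80 kD band, using area × (band mean − background mean) on a bright-band image, with both boxes clear of 70 kD. Each value gets divided by vinculin and then by the adherent average.

My colleague will get those numbers marked as provisional and long isoform only. For the overall amount, we need an antibody whose two bands both disappear on depletion.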